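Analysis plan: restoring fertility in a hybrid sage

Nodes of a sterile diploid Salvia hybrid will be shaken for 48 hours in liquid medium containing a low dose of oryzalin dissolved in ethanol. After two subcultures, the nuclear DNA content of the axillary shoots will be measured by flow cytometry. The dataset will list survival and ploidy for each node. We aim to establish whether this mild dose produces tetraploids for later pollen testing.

The primary estimate will be treated minus control tetraploid yield per starting node, with a 95% confidence interval and Fisher's exact test. Raw yield could overstate the effect, because agitation with solvent can generate tetraploids and mixoploids from diploid buds without oryzalin. Whether sage does this is uncertain.

Concurrent controls will therefore receive identical ethanol, shaking and subculturing. Both arms will be equally sized and screened for ploidy, using one shoot per survivor and aiming for at least 60 each. Unless treated yield clearly exceeds control yield, we will report oryzalin's contribution as unresolved.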